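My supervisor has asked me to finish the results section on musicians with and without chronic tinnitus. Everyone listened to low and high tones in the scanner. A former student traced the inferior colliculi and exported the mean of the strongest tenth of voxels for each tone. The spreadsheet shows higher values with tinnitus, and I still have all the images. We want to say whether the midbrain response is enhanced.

I should repeat the extraction with a common template outline before writing "enhanced." The tracing decides which few voxels compete, and it can influence the tinnitus group disproportionately. I'll cross template and blinded tracings with per-tone selection and a single F-selected top 10%, keeping everything else constant. That isolates the outline, apparently the bigger influence. Then I'll estimate all four group differences with confidence intervals and test traced-minus-template scores between groups. The evidence is slim, so a vanished increase wouldn't prove ours false. It would mean reporting that the finding depends on the method.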